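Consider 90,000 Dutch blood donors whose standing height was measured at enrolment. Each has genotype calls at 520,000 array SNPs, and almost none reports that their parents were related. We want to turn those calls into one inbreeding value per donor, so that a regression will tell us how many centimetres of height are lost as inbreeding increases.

Rare recessive alleles, apparently the main cause of inbreeding depression, become homozygous chiefly within long runs of homozygosity. Hence height = α + βF_ROH + residual, where F_ROH is autosomal megabases in runs above 1.5 Mb divided by 3,000.

Common alleles also pair by luck, giving F_UNI ≈ F_ROH + e, with e unrelated to height or F_ROH. Variance grows while covariance with height stays fixed, so β_UNI ≈ β × var(F_ROH)/var(F_UNI).

Therefore regress on F_ROH, including age, sex and ten principal components, especially in outbred donors, where var(F_ROH) is small. The premise is disputed, so verify that adding F_UNI contributes little.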